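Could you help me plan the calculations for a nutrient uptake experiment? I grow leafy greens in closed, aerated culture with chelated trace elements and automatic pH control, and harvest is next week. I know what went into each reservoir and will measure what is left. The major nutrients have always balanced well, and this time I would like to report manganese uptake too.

Plan to get manganese uptake from the harvest. Dry, weigh and assay the roots, young leaves and mature leaves separately, then total their masses multiplied by their concentrations.

Good balances for major nutrients do not vouch for manganese. Even with chelate and controlled pH, over half of what leaves the reservoir may be missing from the crop, although sometimes none is. Record any difference as unexplained instead of presuming it is in the roots.

If you cannot assay tissue, present depletion as the maximum possible uptake, with no correction factor.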